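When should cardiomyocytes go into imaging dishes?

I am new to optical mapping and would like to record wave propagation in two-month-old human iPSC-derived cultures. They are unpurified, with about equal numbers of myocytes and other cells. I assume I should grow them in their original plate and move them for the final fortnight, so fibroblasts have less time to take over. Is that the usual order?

Move them first and mature them afterwards. Around day 20, these mixed cultures can lose much of their ability to rebuild an electrically continuous layer. A late move therefore risks islands, skipped beats and wave breaks, which a fortnight's rest may not fix.

Seed the imaging dishes between days 12 and 18, wait no less than 10 days before mapping, and do all remaining ageing there.

Support for the exact deadline is thin, so try days 14, 18 and 24 with one shared recording age. Purified cells often tolerate later plating.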